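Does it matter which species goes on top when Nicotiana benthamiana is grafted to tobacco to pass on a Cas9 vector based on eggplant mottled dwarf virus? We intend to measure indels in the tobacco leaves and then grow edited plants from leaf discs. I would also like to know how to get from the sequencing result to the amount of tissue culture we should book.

It matters a great deal. Tobacco belongs at the bottom. Although a growing tip looks like the natural destination for a virus, rootstock leaves are edited roughly three times as much as tobacco scion leaves. That holds for a phytoene desaturase guide introduced after healing. The gain is unproven for other guides, but begin this way and check your leaves.

Join plants aged six to eight weeks with a wedge graft, inside insect-proof containment. Give the union a week at 27°C, 80% humidity and constant light, then switch to 25°C and 16-hour days. Only now rub vector-containing sap onto two leaves of the N. benthamiana top. Sequence amplicons from young tobacco leaves once they show symptoms, about a month later.

Don't read that percentage as your yield of plants, because regenerants are edited at around half the leaf rate. With leaf frequency written as a fraction, use:

Minimum shoots = 2 × edited plants wanted ÷ leaf frequency.

Replace 2 with 3 for complete knockouts. Book that much culture, and revise it after genotyping the first 20–30 shoots.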